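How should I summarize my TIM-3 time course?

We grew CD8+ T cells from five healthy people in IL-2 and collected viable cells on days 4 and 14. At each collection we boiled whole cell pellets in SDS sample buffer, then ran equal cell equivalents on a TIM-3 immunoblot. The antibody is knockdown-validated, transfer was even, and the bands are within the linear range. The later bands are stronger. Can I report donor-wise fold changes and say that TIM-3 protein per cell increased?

Yes, the ordinary paired analysis is right for these data.

The time to worry about an early-versus-late TIM-3 comparison is when intact cells have been stained and the signal is read as overall expression. Late effectors can house much of the protein where that antibody cannot reach, so surface signal may move opposite to cellular content. You dissolved whole pellets in SDS, however. Protein from the plasma membrane and the interior went into the same lane, and your bands already include both.

Subtract local background from each band and divide each person's day 14 value by their day 4 value from the same blot. Plot all five ratios and give their geometric mean with a confidence interval. If you want a test, use a paired t-test on the log intensities, bearing in mind that five donors give limited precision.

Because you loaded equal cell equivalents, ratios consistently above one support your wording, "TIM-3 protein per cell increased." State the loading basis in the legend. That claim requires no additional staining.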